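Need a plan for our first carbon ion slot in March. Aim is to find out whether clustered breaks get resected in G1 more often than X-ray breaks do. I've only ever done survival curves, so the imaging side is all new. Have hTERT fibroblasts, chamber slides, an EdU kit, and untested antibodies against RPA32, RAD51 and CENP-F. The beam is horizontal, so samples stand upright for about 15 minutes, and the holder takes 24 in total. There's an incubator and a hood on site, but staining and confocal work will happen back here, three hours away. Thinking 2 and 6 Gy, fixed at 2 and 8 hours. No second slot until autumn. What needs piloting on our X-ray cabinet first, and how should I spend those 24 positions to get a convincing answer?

Pilot the antibodies at 0, 2 and 6 Gy, prioritizing RPA32, since G1 resection rarely loads RAD51. Try five minutes of cold 0.5% Triton before 4% formaldehyde, checking that CENP-F survives. Keep 10 µM EdU on from 30 minutes before irradiation, and score EdU-negative, CENP-F-negative nuclei that are 2N by DAPI, with G2 as your positive control. Rehearse standing sealed, filled chambers upright.

Cells hit in G2/M can divide and pass those gates with inherited damage. Pilot 50 ng/mL nocodazole from an hour before irradiation until fixation, checking that division stops and G2 foci still form.

I'd use 18 positions for 0, 2 and 6 Gy at both times with three independent cultures, and six for spare irradiated two-hour slides fixed without extraction. Give every two-hour slide separately sealed nocodazole and vehicle chambers. Mirror this with X-rays.

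Fix on site and transport in cold PBS. Ask the physicist for the dose and LET at the cells. Compare the sham-subtracted percentage of RPA-positive G1 nuclei, since foci merge along tracks. Base your claim on what persists in nocodazole. Prolonged arrest causes damage, so leave eight-hour samples unblocked and report them as G1 at fixation.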